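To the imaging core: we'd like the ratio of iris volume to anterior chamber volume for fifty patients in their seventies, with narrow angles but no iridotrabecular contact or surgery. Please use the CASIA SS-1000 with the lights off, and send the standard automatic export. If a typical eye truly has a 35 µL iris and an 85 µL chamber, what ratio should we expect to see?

Your ratio divides two machine-outlined quantities, and their errors cancel only if they are proportionally alike. A thin structure with hard-to-see ends can lose a large share of itself, while a roomy space beside it barely changes.

The software clips the iris at its root and pupil margin, probably because pigment and the adjacent lens disguise them. Your patients' eyes would therefore look less crowded than they are.

Even on clean scans, expect the iris to read about 3.5 µL low and the chamber about 1% high. That gives roughly 0.37 in place of 0.41. Please request corrected outlines instead. On each slice we'll extend the iris to the ciliary body junction, pupil margin and posterior epithelial border, and reposition the angle apex and lens surface. A second reader will check them before we recompute both volumes and your ratio.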